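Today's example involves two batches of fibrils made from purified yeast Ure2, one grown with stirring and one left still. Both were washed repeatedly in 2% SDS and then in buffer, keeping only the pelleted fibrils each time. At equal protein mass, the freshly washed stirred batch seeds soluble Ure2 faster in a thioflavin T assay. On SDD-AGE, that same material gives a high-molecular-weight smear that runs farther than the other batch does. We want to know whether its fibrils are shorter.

Before we trust this gel, recall when it can let us down. A preparation such as exosomes may carry a mixture of monomers, small oligomers, and long polymers. Detergent can break up the fragile assemblies, and agarose barely distinguishes the small ones. To compare those mixtures, you would capture the assemblies with a little glutaraldehyde before they met any SDS.

Now look at how our samples were prepared. The washes have already removed whatever dissolves in SDS or is too small to pellet. What went into both assays was long, detergent-resistant polymer, which is exactly what SDD-AGE compares well. We have no reason to add a cross-linker.

So take the ordinary reading. Confirm equal loading on the same gel, trace each lane, and locate the midpoint of its signal. Farther migration means smaller polymers, so the stirred fibrils are shorter, a conclusion you would confirm with independent batches. That fits their faster seeding, since shorter fibrils offer more ends per unit mass, although the gel alone cannot establish the cause.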